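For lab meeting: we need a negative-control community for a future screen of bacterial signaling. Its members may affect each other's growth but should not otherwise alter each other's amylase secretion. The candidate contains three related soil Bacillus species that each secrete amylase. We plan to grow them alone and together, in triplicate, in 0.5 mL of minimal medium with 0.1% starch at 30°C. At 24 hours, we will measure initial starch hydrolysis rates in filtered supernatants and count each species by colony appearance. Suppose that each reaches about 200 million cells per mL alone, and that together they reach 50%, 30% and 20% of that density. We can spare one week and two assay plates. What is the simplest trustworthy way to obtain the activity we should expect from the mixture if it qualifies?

The obvious expectation weights each monoculture's activity by its relative density in the mixture: 0.5A + 0.3B + 0.2C. This requires that the enzymes act additively and that activity per final cell stays constant when only growth changes.

Additivity is plausible. Amylases can cooperate during extended digestion, but initial rates with excess starch should limit that. Secreted proteases could destroy a neighbor's amylase, a possibility that blended supernatants can test. Colony counts are imperfect for chain-forming Bacillus, although a consistent bias cancels within each species' ratio.

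Constant activity per cell is harder to defend. Supernatant activity accumulates over the culture's history, whereas the count is a snapshot. Bacillus amylase production also commonly rises as growth slows and can depend on a species' own density signals. Here the members reach 0.5 × 200 = 100, 0.3 × 200 = 60 and 0.2 × 200 = 40 million cells per mL. A species responding only to itself might secrete much less per cell at 40 million than at 200 million, so a qualifying community could fail the weighted comparison. Equal total density does not rescue this, since related species need not recognize each other's signals.

The reference should therefore be each species grown alone to its density in the mixture. Diluting finished supernatant merely reproduces the proportional assumption, and harvesting early changes culture age and growth phase. Reducing starch preserves the 24-hour harvest and roughly imitates losing food to competitors, provided carbon limits yield, as the unchanged total density suggests. It may also alter induction, so the match is imperfect.

The recommended plan is to grow triplicate monocultures at 0.01%, 0.025%, 0.05% and 0.1% starch alongside the mixture, plot activity against measured density, and sum the three activities interpolated at the coculture densities. That takes 3 × 4 × 3 + 3 = 39 samples, fitting one plate. As a precaution, use the second to check that blended, preincubated supernatants remain additive. A qualifying mixture should match the sum within replicate uncertainty, with moderate confidence because starch limitation only approximates competition.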